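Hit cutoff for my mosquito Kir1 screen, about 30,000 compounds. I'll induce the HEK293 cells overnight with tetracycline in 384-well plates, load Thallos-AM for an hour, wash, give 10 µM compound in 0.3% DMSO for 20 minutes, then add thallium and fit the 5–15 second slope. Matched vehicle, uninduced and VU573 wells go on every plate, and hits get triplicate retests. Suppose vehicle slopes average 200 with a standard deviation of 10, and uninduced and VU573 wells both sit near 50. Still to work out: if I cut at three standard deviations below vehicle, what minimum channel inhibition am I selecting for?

Let's mark out the window. Vehicle sits at 200, and uninduced and VU573 wells agree on a floor of 50, so Kir1 contributes 150 units. Three standard deviations is 30 units, putting our cutoff at 170.

If that misled us despite good controls, could DMSO be responsible? It is at 0.3% in both compound and vehicle wells, so its effect is already in the baseline. We would need dispensing differences to shift slopes by a sizeable part of 30 units, which is unlikely at this low concentration.

What the control wells can't see is an individual compound quenching the dye, harming cells or blocking background thallium entry. Background block alone would have to remove 60% of that pathway to reach the cutoff. Some library compounds will interfere and repeat in triplicate, so testing hits on uninduced cells is useful, but that concerns individual hits and leaves our scale intact.

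We are therefore selecting for at least 30/150, or 20% inhibition of Kir1-dependent thallium flux at 10 µM, corresponding to a 15% fall in raw slope. This is a threshold on measured inhibition, so a true 20% inhibitor will pass about half the time.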